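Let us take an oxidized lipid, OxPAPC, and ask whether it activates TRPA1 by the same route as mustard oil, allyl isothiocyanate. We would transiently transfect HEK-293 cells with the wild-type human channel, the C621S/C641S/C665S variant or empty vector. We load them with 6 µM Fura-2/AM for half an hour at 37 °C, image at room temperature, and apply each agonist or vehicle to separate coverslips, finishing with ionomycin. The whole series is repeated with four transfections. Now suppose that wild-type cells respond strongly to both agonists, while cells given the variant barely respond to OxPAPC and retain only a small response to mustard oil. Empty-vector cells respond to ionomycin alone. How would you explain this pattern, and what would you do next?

We would conclude that OxPAPC activates TRPA1 and depends on one or more of the same N-terminal cysteines as mustard oil, most likely because electrophilic components of the oxidized lipid modify them covalently.

The empty-vector cells show that neither agonist raises calcium appreciably without the channel, and their ionomycin response confirms that they were loaded and able to report a rise. Mustard oil activates TRPA1 by reacting with cysteine thiols, with Cys621 especially important, and serine lacks that reactivity. OxPAPC contains electrophiles, including unsaturated carbonyl compounds, that can attack the same groups, so losing both responses makes chemical sense.

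We might wonder whether three substitutions have simply broken the channel. However, a protein that never folded, reached the membrane or opened could not give the residual mustard oil response, which the empty-vector cells lack. This variant is also a standard tool precisely because it remains responsive to non-electrophilic agonists while losing most of its sensitivity to electrophiles. A small mustard oil response is what we expect from it, since other nucleophilic residues can still react. Some difference in expression could alter the exact amplitudes, but general channel failure is a poor explanation for this pattern.

Next we would test the chemistry, since a requirement for cysteines does not itself demonstrate an adduct. We would preincubate OxPAPC with a thiol such as glutathione or N-acetylcysteine, expecting its activity to fall, and compare it with unoxidized PAPC, which should be largely inactive. Excised patch recordings would show whether activation occurs without soluble cell components and persists after washout, with carvacrol providing a non-electrophilic reference for normalising wild-type and variant currents. Finally, single substitutions would show which cysteines matter most, and mass spectrometry could identify the lipid species attached to them.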